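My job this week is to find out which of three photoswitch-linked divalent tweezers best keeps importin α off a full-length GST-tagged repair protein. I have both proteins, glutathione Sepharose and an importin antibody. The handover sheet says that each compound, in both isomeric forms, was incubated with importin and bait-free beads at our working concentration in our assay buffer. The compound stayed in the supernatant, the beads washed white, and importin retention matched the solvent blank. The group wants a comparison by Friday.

Pull-downs mislead with tweezers when the compounds adsorb to the resin, which depletes free inhibitor or tethers prey to the beads. That would show up as persistent yellow colour or extra prey on bait-free beads. The handover sheet rules out both for all three compounds under my conditions, so I will run the usual competition pull-down.

First, I'll equilibrate the beads in the same assay buffer, load them with the GST fusion, wash away unbound bait and divide the slurry equally between tubes.

Second, I'll prepare the isomers by irradiating compound stocks at 520 nm for E or 365 nm for Z, and protect them from stray light afterwards.

Third, I'll add each compound to the bait at the working concentration already checked, keeping solvent content identical. I'll include a solvent-only tube to define full binding and a GST-only tube to define background. Every tube gets the same preincubation time.

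Fourth, I'll add equal amounts of importin, keeping the compound concentration unchanged and using an amount that does not swamp the bait. I'll save an input sample and rotate all tubes for the same time at the same temperature.

Fifth, I'll wash each tube briefly and identically, elute in SDS sample buffer, run a gel, and blot for importin and GST. Exposures must stay within the linear range.

Sixth, I'll subtract the GST-only background from each importin signal and divide by the bait signal in that lane. Percentage inhibition is 100 × (1 − normalised signal with compound/normalised signal with solvent).

Finally, I'll repeat the experiment independently three times and report the means with their uncertainty. The compound that consistently leaves the least importin wins, and any I cannot distinguish are tied. My conclusion will cover prevention of binding between purified proteins, since this experiment does not test disruption of existing complexes or activity in cells.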